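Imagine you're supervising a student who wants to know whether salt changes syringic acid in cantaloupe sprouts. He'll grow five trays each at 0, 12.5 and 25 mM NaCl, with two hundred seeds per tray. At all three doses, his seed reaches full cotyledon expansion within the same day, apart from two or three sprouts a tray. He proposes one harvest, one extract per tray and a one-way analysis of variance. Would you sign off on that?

You should, and I want you to see why. When would a single extract from a melon tray mislead us? It happens when a sizable part of the tray reaches the harvest stage about a week behind the rest. Those latecomers look just like the early sprouts did, yet they average only about a quarter of the hydroxybenzoic acids, the family that includes syringic acid. If salt pushes more plants into that group, the mixture's concentration can fall with no change inside either group. Then we'd want separate harvests and a cohort term in the analysis.

Now look at his timing. Practically the whole tray is ready at once, and that holds at every dose, including the highest. Two or three stragglers among two hundred supply too little tissue to matter. He effectively has one cohort, so there is nothing useful to split.

Tell him to cut the fully expanded sprouts that day, express syringic acid per gram of dry tissue, and run his analysis of variance with five replicate trays per dose.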